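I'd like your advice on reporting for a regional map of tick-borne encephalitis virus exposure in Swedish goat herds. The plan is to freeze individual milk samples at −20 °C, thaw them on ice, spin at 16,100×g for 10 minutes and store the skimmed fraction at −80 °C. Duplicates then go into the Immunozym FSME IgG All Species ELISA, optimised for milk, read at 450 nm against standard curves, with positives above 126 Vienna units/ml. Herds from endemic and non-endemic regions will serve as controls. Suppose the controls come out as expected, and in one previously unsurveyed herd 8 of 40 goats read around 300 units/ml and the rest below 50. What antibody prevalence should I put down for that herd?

The count depends on whether a reading near 300 units/ml means specific antibody, so the question is how these samples differ from the standards and control herds.

The kit standards are not goat milk, and blank subtraction would not cancel binding by residual fat, casein or abundant immunoglobulin. However, skimming removes most fat, and the non-endemic controls test the same matrix through the same procedure. Background would have to be at least six times higher in eight goats than in their herdmates, with no intermediate values. Ordinary milk variation is unlikely to do that. Colostrum or severe mastitis could escape the control comparison, but would be a concern only if the positives were the freshly kidded or affected animals, which herd records can show.

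Milk also contains much less IgG than serum, so a weakly seropositive goat could be missed. That error does not cancel against the standard curve, but the endemic controls show that the assay detects milk antibody, and no animals sit near the cutoff. It mainly affects how the figure is labelled.

Antibodies to a related flavivirus, such as louping ill virus, could also react. In Swedish goats, tick-borne encephalitis virus is much the likelier source, although neutralisation testing would strengthen any claim of a new focus.

The herd should be recorded as 20% antibody-positive by milk ELISA (8 of 40, cutoff 126 Vienna units/ml). If these goats represent a larger herd, the 95% confidence interval is roughly 10–35%. The figure indicates past exposure rather than current shedding.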